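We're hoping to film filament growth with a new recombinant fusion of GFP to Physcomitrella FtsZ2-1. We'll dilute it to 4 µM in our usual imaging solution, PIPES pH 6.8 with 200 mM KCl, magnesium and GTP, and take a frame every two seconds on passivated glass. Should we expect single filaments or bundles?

Possibly neither, because the solution was chosen to suit the technique. A protein moved into a house buffer can become insoluble before it has a chance to function, and a label lights up whatever results. Your movies may show bright, irregular spots that you would take for nucleation centres, or blame on GFP.

Untagged FtsZ2-1 and FtsZ1-2 from this moss aggregate around neutral pH and with increased salt, so even Arabidopsis or stroma-like recipes are poor substitutes. We don't know why, and I can only suspect that your fusion follows suit.

Purify it under alkaline conditions, then compare small aliquots in your solution and in the one that supports untagged assembly: sodium-free 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Spin without GTP and measure the protein in each supernatant. Film where it stays soluble, accepting only structures that need GTP to appear.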